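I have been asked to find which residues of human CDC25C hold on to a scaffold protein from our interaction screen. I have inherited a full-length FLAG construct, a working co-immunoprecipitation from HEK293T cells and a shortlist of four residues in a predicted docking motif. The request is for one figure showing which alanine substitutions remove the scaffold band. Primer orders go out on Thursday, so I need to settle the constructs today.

What would a missing band tell me? CDC25C is restrained by phosphorylation at S216, which recruits 14-3-3. If one of my alanines raises that phosphorylation, I could lose the scaffold and label a dispensable residue essential, with perfectly normal input lanes. I don't know that CDC25C behaves this way, so I have to measure it.

The main thing is to make every candidate twice, once with S216 intact and once with S216A. Including wild type and S216A alone, that is 2 × 4 + 2 = 10 constructs. Replacing the whole motif can wait. I'll check our isoform's numbering and order a phospho-S216 antibody, which should give no signal on S216A.

I'll run all ten together and express scaffold and phospho-S216 per unit of precipitated FLAG. Singles get judged against wild type and doubles against S216A, since lifting inhibition might improve binding by itself.

Higher phosphorylation with rescue in the double will point to regulation. Incomplete rescue could mean both regulation and contact. Failure on both backgrounds will give me a possible contact, pending a folding check.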